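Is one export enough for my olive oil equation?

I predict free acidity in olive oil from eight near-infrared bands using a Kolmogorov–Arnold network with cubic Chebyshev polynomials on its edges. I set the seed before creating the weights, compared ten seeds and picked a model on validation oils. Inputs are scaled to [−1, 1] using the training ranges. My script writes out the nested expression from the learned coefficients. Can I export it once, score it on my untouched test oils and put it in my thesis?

Best answer: Most people would export once, check the expression and evaluate it on the test set, and that is right here.

Repeated exports become necessary when a network has B-spline edges and pykan must replace each learned curve with an elementary function. That search and its constant fitting can end very differently on identical reruns, even when the network's score stays put. Your edges are cubic Chebyshev polynomials, so the trained model already is an equation. Writing it down involves no choosing or fitting of replacements.

Go ahead and save the expression with full-precision coefficients. Evaluate it on the validation oils and confirm that it matches the network apart from rounding. A mismatch would suggest a transcription, precision or scaling mistake. Include the training minima and maxima in the thesis, along with the rule that values outside them are clipped and flagged.

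Then score the test oils once. Report that result with the coefficients and chosen seed, and give the median and range from your ten seeds to describe ordinary training variation.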